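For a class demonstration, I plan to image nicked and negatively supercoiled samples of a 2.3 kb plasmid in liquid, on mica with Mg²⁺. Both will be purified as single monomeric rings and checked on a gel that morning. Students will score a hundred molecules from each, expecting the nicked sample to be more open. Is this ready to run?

Accidental nicking in storage is the usual concern, and the morning's gel covers it.

You are judging strain by shape on a surface, which can mislead when adsorption hides the strain and some other constraint takes over the folding. In small right-handed catenanes it can even reverse the ranking, probably because the link folds a nicked ring into a positive loop that negative supercoiling would oppose.

That requires a second ring threaded through the first, and your molecules are single rings. With no partner to induce the loop, nicked plasmids remain the most open. The supercoiled ones will show only a couple of crossings on average, but the difference runs the way your students expect. Go ahead as planned: deposit both samples alike, count the self-crossings and compare the two populations.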